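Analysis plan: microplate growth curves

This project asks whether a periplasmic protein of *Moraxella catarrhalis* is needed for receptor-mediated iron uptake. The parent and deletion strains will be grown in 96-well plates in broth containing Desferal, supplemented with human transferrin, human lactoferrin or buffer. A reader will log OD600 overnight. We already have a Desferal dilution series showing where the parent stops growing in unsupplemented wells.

Flat curves in unsupplemented wells will not determine the working concentration. Adding transferrin probably also introduces some released iron, which can feed cells independently of the receptor and conceal a real requirement for our gene.

1. We will repeat the titration with each protein present, comparing the parent with a *tbpA* null on transferrin and an *lbpA* null on lactoferrin.
2. Each protein's working window will comprise concentrations where its null stays at the buffer baseline and the parent grows vigorously. Agar thresholds cannot be assumed to hold in broth, so these wells must establish the window.
3. The candidate will be run at both edges of each window in five or six replicates, alongside buffer and non-host transferrin wells.
4. Every microplate will include the nulls. If one rises above baseline on its protein, we will rerun with more chelator.

A defect confined to the upper edge will not be called a receptor defect, since severe restriction can make supporting genes indispensable. That pattern, or impairment on both proteins, will suggest an indirect role, to be examined by complementation and double deletion.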